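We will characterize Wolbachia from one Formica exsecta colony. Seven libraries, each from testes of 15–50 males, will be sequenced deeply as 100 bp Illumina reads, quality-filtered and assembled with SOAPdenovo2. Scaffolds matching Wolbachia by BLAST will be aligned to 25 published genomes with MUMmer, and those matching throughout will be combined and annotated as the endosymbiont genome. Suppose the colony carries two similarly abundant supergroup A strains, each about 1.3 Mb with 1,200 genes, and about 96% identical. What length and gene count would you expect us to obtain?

My first question is whether the assembler will see one genome or two. At 96% identity, the strains differ about once every 25 bases. If differences were evenly scattered, roughly 28% of 31-mers and 8% of 63-mers would be shared. Much of the assembly graph will therefore have separate paths for the two strains. SOAPdenovo2 can collapse small bubbles, but long stretches this divergent will often survive, and with similar abundance and deep coverage neither path looks like sequencing error.

Would the filtering remove the second copy? I don't see how. Both strains match Wolbachia by BLAST and align to the published genomes, and neither test checks whether two scaffolds represent the same locus. Combining them adds both versions together.

Conserved regions and repeats will collapse, and some short or strain-specific scaffolds will be discarded. Getting back to 1.3 Mb would, however, require losing half the combined sequence, which seems unlikely at this divergence. Fragmentation can also raise the gene count by splitting genes.

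I would expect a fragmented composite of roughly 2 to 2.5 Mb with roughly 1,800 to 2,400 predicted genes, approaching twice the true values for either strain, with the exact figures depending on k-mer size and merging settings. Before calling it one genome, I would look for duplicate copies of normally single-copy genes, scaffolds aligning to each other at about 96%, and doubled depth in collapsed regions. Similar abundance makes separation by coverage difficult, so I would use long reads to resolve the strains.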